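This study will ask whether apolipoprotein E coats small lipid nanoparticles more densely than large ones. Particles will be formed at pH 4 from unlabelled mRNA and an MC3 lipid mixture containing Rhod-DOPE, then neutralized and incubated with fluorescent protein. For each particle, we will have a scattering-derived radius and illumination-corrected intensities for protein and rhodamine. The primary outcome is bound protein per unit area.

We will divide protein intensity by 4πr², using the scattering radius. Rhodamine is an unsuitable denominator because premixed Rhod-DOPE is expected to track volume, probably through capture of the anionic dye by cationic lipid during assembly. Even with identical coverage, protein/rhodamine would halve as radius doubled, mimicking a preference for small particles. Because support for this scaling is limited to a few formulations, we will regress log rhodamine on log radius, anticipating a slope near 3. A parallel preparation with labelled PEG-lipid should give about 2 and provide a fluorescent measure of area.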